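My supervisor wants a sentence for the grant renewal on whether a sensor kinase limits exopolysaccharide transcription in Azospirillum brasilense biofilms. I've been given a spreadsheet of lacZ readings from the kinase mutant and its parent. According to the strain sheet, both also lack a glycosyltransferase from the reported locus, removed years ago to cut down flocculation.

What can these numbers support? They tell me what the kinase does when the polysaccharide pathway is broken. It is tempting to call the comparison controlled, but the break itself might make the promoter sensitive to the kinase. That could happen although the missing enzyme is no known regulator. There is little evidence on how often it does, and only the missing strains can settle our case.

So I'll request the reporter in the true wild type and a kinase-only knockout, then run those alongside fresh cultures of the old pair under our biofilm conditions. I'll homogenize everything and compare duplicate aliquots. Stubborn flocs will mean full lysis and activity per milligram of protein throughout.

For each pair I want knockout divided by parent, and knockout minus parent. I'll test the kinase-by-background interaction by two-way ANOVA on logged values.

The grant sentence must follow the pair with the working pathway. Should only the old pair respond, I'll remake the strains before reporting a background-dependent effect, and look at other matrix components. For now I can describe only the glycosyltransferase mutant.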